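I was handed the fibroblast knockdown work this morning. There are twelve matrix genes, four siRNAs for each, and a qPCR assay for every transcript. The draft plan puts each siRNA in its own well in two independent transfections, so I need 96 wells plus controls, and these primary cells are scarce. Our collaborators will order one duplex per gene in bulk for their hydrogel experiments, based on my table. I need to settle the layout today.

One duplex per gene is going to be ordered, so my table has to say which of the four works best. That makes the individual sequence the thing I am scoring.

I would question all these wells if I were going to average them just to rank genes. Then duplicate pools might do as well with a quarter of the cells, leaving some for new sequences. Even then I would try both formats on a subset, since experience elsewhere is mixed. But a pool that knocks down its target well gives me no idea which tube to recommend, and I would have to test all four afterward anyway.

So the draft stands. I will transfect the duplexes separately at one concentration, include a non-targeting control in each run, and normalize each transcript to stable reference genes. I will calculate the fraction remaining relative to the control and compare the two runs. For each gene, I will recommend the duplex that gives strong, consistent knockdown while leaving the cells healthy.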